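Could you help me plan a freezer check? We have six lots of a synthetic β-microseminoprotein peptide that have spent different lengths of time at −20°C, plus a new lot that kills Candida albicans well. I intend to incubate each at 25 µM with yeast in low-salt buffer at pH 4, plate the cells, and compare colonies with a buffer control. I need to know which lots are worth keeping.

Test every lot with equimolar EDTA as well, or you may throw away good peptide. Stored lots can stop killing even in acidic buffer with no added calcium, probably because trace calcium has bound to them. EDTA can restore activity, although recovery may be incomplete.

Prepare replicate tubes containing buffer alone, 25 µM EDTA alone, 25 µM peptide alone, and peptide premixed with EDTA at 25 µM each. Match volume and pH, and run the new lot with EDTA as your positive control. Incubate about 10,000 cells per tube for four hours at 37°C, then plate.

Percent killing is 100 × (1 − treated colonies / control colonies). Compare plain peptide with buffer, and compare the mixture with EDTA alone, since the chelator can itself inhibit fungi.

Set your pass mark from the new lot. Keep anything that passes either way, labeling lots that need EDTA. Retry failures with 50 µM EDTA and a matching control. Discard only those that repeatedly fail while the positive control kills and EDTA alone does not.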